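Anyone who injects radioactively labelled cells into a mouse expects a hot spot on the scan to mean cells. But dying cells spill their radioactive metal, which circulates and settles in the skeleton. The scan credits bone with cells that never arrived.

Now take a root making a red fluorescent protein meant to stay in an internal compartment. A portion stays loose and slips into adjacent cells, so the gene looks active in a wider territory than it is. In mouse and root alike, the label keeps shining away from its source.

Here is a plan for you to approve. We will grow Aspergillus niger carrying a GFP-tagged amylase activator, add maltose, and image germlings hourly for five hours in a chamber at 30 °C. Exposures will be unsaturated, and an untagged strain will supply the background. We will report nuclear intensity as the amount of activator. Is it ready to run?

Look at that last step. We equate a sturdy label with its carrier over hours in which they could part, and that tends to exaggerate how much carrier is left. GFP is our radioactive metal, and a degraded activator is our dead cell. We might announce a plateau during a decline.

Would stray GFP betray itself by spreading, as in the root? Perhaps, but in the fungus Trichoderma it survives an activator's destruction and seems to stay inside the nucleus. Bright nuclei and dark cytoplasm can thus conceal a loss. Whether our Aspergillus fusion does this needs checking.

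So add one thing before approving. Freeze matched cultures at every imaging time, extract cold with protease inhibitors, and blot equal loads with anti-GFP, keeping free GFP, about 27 kDa, on the membrane. Divide the full-length signal by all the GFP-specific signal. If that fraction stays high, use the images. If it drops, report abundance from the full-length band.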